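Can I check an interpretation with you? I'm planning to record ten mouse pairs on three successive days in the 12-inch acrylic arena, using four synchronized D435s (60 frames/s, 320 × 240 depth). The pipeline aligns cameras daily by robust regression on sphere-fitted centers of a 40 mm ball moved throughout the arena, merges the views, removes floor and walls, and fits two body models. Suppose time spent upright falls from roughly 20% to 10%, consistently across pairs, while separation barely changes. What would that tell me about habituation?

I'd read that as habituation of exploration to the recording situation, with little change in how far apart the mice stay. Rearing is one of the main ways a mouse inspects an unfamiliar enclosure, so halving it over three exposures fits well.

Let me think about whether the measurement could produce that. You recalibrate daily, so a poor alignment would affect every pair recorded that day, and smeared surfaces could distort the fits. But how large would the error need to be? A rearing mouse lifts its head by several centimeters and tilts its body by tens of degrees. To lose half the upright time, I'd think the views would have to disagree by something approaching a body width. Fitting a sphere averages many depth points, moving it throughout the arena constrains the alignment where the mice are, and robust regression discounts bad detections. I'd expect errors of roughly a few millimeters, with no reason for them to grow from one day to the next. That might shift a few borderline frames, but it won't turn 20% into 10%, so I'd take the decline as real.

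Then what does the steady separation add? It suggests the mice aren't simply trading rearing for huddling together, since that would bring them closer. It says less about social habituation, because two mice can keep the same average distance while sniffing or following each other less. And if the partners stay the same, arena, handling and partner all become familiar together, which is why I'd describe this as habituation to the situation as a whole.

For the analysis, I'd treat the pair as the unit, giving ten replicates, and plot each across the three days. A consistent within-pair drop of about ten percentage points would be good evidence of between-session habituation of rearing.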